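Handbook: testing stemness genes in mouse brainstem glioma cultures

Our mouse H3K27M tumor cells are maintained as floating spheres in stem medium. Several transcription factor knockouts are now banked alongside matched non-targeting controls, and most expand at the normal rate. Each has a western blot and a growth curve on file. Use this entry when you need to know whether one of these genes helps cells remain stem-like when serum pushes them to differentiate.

1. Use stocks that have never met serum, because acquired resistance lingers for about ten weeks.
2. Seed one million dissociated cells per uncoated T25 in DMEM/F-12 with 10% FBS, omitting B27 and growth factors. Small wells may contain too few resistant cells. Keep stem-medium flasks to check general fitness.
3. **Maintain serum for at least four to five weeks.** Both genotypes flatten and suffer losses early, so stopping then hides differences. Controls may regrow spheres only after two to three weeks of death.
4. Replace half the medium twice weekly without passaging, and return floating cells, since they may found spheres. This schedule is not optimized.
5. Count floating spheres at weeks four to five, in ten random fields per flask and three independent experiments. Multiply mean spheres per field by flask area divided by field area.
6. Harvest spheres and attached cells separately, because attached controls can silence the factor and mimic knockouts.

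Support comes from very few H3K27M lines, so pilot our mouse controls first. If months pass without spheres, this readout is uninformative.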